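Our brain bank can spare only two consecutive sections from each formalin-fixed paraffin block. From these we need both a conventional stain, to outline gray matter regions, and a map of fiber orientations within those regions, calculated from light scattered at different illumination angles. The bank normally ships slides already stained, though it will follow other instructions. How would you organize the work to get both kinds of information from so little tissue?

Have the slides shipped in paraffin, scan them that way, and stain afterward. The scan consumes no tissue, so each section can serve both purposes. Accepting stained slides would cost you gray matter information: xylene reduces that signal to noise, and dyes restore it incompletely, even though white matter still looks fine.

Request 5 µm sections dried below the melting point of the wax, untouched by solvents or mountant. Clean the exposed glass and fix one unsaturated exposure on the waxed section, expecting it to be much shorter than for stained material. Light it at about 45° and capture an image every 10–15° around the circle. Divide each by its blurred, normalized diffuser counterpart. Peaks roughly opposite each other then give a pixel's orientation, (φ₁ + φ₂)/2 modulo 180°.

The gain in gray matter is not well quantified, and its cause is unconfirmed. Use your two sections to verify that coherent patterns repeat before either is dewaxed. Then stain, rescan, confirm that white matter directions agree, and transfer your outlines onto the original maps.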